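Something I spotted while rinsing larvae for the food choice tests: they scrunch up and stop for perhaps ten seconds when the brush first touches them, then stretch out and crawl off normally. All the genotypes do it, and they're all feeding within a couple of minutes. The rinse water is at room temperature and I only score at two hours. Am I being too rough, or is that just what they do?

That's just what they do. Larvae commonly respond to a light touch by stopping and pulling in their heads or shortening their bodies, then moving off once nothing else happens. A pause of about ten seconds followed by normal crawling fits that startle response well. Since all your genotypes do it and are feeding within a couple of minutes, I wouldn't expect it to affect a score taken at two hours.

Rough handling looks different. A harsh poke can trigger corkscrew rolling, and injured larvae may stay limp, drag part of the body, fail to feed, or develop dark spots where the cuticle was damaged. You aren't describing any of that, and room temperature water is fine.

Keep the brush soft and wet, lift them from underneath, and keep the rinse brief and similar across groups. If you ever pinch one, replace it before starting the test. There's no need to add a recovery period or change your protocol.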